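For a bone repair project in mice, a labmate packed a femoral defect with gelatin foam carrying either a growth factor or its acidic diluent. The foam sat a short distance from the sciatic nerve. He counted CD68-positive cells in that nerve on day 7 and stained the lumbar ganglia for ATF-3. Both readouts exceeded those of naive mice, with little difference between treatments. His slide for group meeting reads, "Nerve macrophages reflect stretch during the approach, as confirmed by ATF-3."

The word "confirmed" should go. ATF-3 shows that neurons were stressed or injured, but it cannot identify what summoned the macrophages. Animals with and without an implant can express it equally and still differ in macrophage numbers. Buffer-soaked collagen can attract these cells to nearby nerves without apparent contact, and gelatin is derived from collagen. Whether this foam does so in mice is uncertain, since the evidence rests on limited work in the rat spine.

To find out, he needs mice with the same approach and defect left unfilled, run alongside both foam groups. He should assess ATF-3 around day 1 and macrophages per tissue area around day 7. The key subtraction is diluent foam minus unfilled defect. A macrophage excess there, with similar ATF-3, points to the implant. Unfilled minus naive gives the surgical share, and growth factor minus diluent gives the drug's addition. Separating foam from acidity would take saline-soaked foam as well.

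For now, the slide should say that the soaked foam may contribute and cannot be distinguished from surgery.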